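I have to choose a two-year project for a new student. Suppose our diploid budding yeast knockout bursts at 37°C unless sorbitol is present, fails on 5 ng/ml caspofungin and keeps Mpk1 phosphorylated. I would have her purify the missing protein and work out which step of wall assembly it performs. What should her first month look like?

People usually take these phenotypes as proof of faulty wall assembly, but they show only wall stress. Retained glycerol causes all three in rgc1Δ rgc2Δ diploids, which digest slowly in Zymolyase.

Have her first measure intracellular glycerol per A600 in unstressed log-phase YPD cultures, alongside wild type and fps1Δ, and compare Zymolyase lysis. If glycerol is several-fold high, she should delete both GPD1 and GPD2 and retest, with a known wall mutant as the control. Rescue of your mutant alone redirects the project toward glycerol. If glycerol is normal, pursue the wall and its signaling.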